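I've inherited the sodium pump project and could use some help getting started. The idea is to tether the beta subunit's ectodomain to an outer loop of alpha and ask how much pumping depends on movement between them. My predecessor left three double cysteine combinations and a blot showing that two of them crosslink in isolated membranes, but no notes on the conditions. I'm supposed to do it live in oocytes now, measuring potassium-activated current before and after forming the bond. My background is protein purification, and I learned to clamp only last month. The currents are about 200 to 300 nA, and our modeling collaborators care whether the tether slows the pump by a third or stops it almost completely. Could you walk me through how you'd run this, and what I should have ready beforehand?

I'd start with the two pairs that crosslinked and establish conditions by blotting treated oocytes. Crosslinked fraction is crucial, because stopping a third of the pumps looks just like slowing them all by a third.

Have cRNA for the doubles, singles and parent, ideally in a ouabain-resistant alpha so that 1 to 10 µM ouabain silences endogenous pumps. Record about three days after injection, following an hour or two of sodium loading in potassium-free solution.

Pretreat with fresh 10 mM DTT for ten minutes, since bonds may form spontaneously, and wash. Hold at -50 mV, with 5 mM barium to block potassium channels, and apply 10 mM potassium until three responses agree. Try 100 µM copper with 300 µM phenanthroline for two to five minutes, wash, retest, then reverse with DTT. Finish with 10 mM ouabain to confirm the current is pump current. Include buffer-only runs for rundown, and extend oxidation until inhibition plateaus.

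Treat the parent and singles identically, including DTT, since oxidants such as peroxide can inhibit irreversibly through one unpaired cysteine and exaggerate the tether's effect. If these controls lose current beyond rundown, try 1 µM copper sulfate alone for about 40 seconds. That may not link your pairs, so recheck the blot and controls.

Block identically treated oocytes with 10 to 20 mM N-ethylmaleimide, biotinylate the surface with a noncleavable reagent, and blot that fraction nonreduced, since internal pumps would distort the estimate. Divide the fractional inhibition specific to the double by the fraction of alpha crosslinked: 30% inhibition with 90% crosslinked means slowing by a third, whereas with 33% crosslinked it means nearly stopped. Give your collaborators both numbers.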